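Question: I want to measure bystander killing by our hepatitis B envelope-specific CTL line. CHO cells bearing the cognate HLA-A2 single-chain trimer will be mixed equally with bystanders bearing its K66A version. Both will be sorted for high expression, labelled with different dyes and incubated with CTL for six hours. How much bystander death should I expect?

Best answer: You are counting on a point mutation to confer complete insensitivity under heavy exposure. Such mutations often leave a remainder that heavy exposure reveals. The light-sensing domain AsLOV2 has a reputedly unresponsive mutant, C450A, which still switches during prolonged illumination, probably through another photochemical route.

Here the exposure is hours of contact with plentiful trimer. K66A still activates this line, so I suspect that direct attack will inflate your apparent bystander killing, by an unknown amount.

Rebuild the bystanders with V152E, which stops activation of this line and of an unrelated TCR. Match expression to wild type, something K66A can compromise despite the linked peptide. Test them alone with CTL for three hours, requiring CD107a, IFN-γ and TNF no higher than with untransfected CHO, and check their survival at six hours before mixing targets.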